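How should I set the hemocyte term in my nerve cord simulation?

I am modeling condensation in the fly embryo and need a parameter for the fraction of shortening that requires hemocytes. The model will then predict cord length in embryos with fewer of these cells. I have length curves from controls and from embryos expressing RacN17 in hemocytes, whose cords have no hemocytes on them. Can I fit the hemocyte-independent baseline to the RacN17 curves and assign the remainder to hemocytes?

Get your baseline from embryos that have no hemocytes at all. With RacN17, the cells sit in the head and continue to release collagen IV. Those embryos suffer gut herniation and cord deformation, and they condense less than hemocyte-free ones. Your fit would count that damage as hemocyte dependence and carry it into every prediction.

Use a serpent allele that prevents hemocyte formation. Early hemocyte-specific expression of hid is an alternative, although it needs validating. In either case, stain at stages 13–14 and again later, searching the head as well as the trunk for survivors. Film mutants and siblings at matched ages, and analyze any damaged embryos separately.

With S defined as length lost divided by initial length, your parameter is 1 − S(depleted)/S(control). Fit the fast and slow phases separately. The parameter covers all hemocyte functions, so avoid calling it a collagen term.

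Don't try to rescale your existing curves. The evidence for the bias is too thin to supply a correction factor, though imaging both perturbations side by side will let you check its direction.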